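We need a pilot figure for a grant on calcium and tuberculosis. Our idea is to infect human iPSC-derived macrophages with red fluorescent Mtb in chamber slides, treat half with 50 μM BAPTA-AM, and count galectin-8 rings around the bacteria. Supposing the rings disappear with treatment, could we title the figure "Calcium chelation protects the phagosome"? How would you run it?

That result wouldn't support your title. At this dose, BAPTA-AM makes galectin-8 rings vanish from these macrophages even though their phagosomes are still breached and still draw in galectin-3.

Put antibodies to both proteins in every chamber. For treated and untreated cells alike, plot the percentage of bacterial compartments bearing galectin-3, including those without galectin-8. You will miss some damaged phagosomes, but your marker will survive the treatment. Show the galectin-8 rings in a second graph as calcium-dependent recruitment, and write your title about damage from the galectin-3 graph.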